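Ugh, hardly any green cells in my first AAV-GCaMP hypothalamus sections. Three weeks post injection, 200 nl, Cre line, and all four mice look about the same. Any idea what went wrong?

My best bet is that there's more GCaMP there than you can see. It's dim without calcium and often faint after fixation, so if you're looking at native fluorescence, stain spare sections with anti-GFP before changing anything. Chicken anti-GFP at about 1:1000 overnight at 4°C, with 0.3% Triton and 5% serum, is a good start. A far-red secondary avoids most of the autofluorescence. Three weeks and 200 nl are normally enough.

If staining doesn't reveal them, targeting is next, since one coordinate or zeroing error would affect all four mice. Find the needle tip in serial sections and compare it with the atlas. With a Cre-dependent virus, a miss can leave almost no signal, and near the midline you can lose the dose into the third ventricle. Check your coordinates with dye or fluorescent beads, level the skull carefully, inject at about 50 to 100 nl per minute and wait ten minutes before withdrawing. Watch the meniscus move to rule out a clog.

If the track is on target, suspect the virus or the Cre. Check that the construct is Cre-on, that the titre after dilution was around 10^12 to 10^13 vg/ml, and that the aliquot wasn't repeatedly thawed. AAV1, 5, 8 and 9 generally work well there. Regenotype the mice and confirm that the line expresses Cre in that nucleus in adults, because reporter crosses also label cells that only expressed it during development. If it's CreER, check the tamoxifen dosing.

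For the next round, inject two mice with a fresh aliquot mixed with a little Cre-independent red virus. No red suggests failed delivery, red in the wrong place means coordinates, and red on target without green points to Cre or the GCaMP stock. A Cre-dependent reporter that already works in your lab will separate those last two.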